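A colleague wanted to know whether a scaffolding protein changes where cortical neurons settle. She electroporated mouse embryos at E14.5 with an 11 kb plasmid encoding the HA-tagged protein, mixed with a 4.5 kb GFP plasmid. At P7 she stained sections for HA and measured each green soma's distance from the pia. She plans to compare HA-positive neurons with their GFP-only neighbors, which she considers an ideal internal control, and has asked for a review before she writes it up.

Match the two plasmids in length and supercoiling before attributing any depth difference to the protein. With this mix, HA-positive cells are expected to lie more superficially even if the protein does nothing.

Dilution would suggest that the large plasmid runs out first and marks early-born, deep neurons. The bias goes the other way, probably because tissue sieves DNA like a gel. Small plasmids reach older cells already leaving the ventricle, while large ones mainly enter cells at its surface, whose later-born progeny settle nearest the pia. Her GFP-only controls are therefore likely to be an older cohort, a few tens of micrometers deeper.

She should repeat with a GFP plasmid padded to about 11 kb, run both preparations uncut to confirm similar supercoiling, and mix them at equal molarity, within about 4 µg/µL total. Adjusting molarity alone will not help. Separate embryos receiving an equally long inert construct provide the control.

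The mechanism is inferred from expression in few brains, so she should also confirm that a size-matched fluorescent pair shows no offset within each animal.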